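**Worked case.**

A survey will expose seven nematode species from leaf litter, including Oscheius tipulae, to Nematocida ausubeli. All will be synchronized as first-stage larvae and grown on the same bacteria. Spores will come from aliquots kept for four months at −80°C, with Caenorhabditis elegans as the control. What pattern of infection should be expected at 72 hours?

Differences in host age might seem the main hazard, but synchronization deals with those.

More important is that thawed material is representing fresh, although cold can alter sensitive functions without visible damage. The dye-labelled protein EF-Tu, for instance, sometimes gives a distorted readout of its shape after thawing, for unknown reasons.

Here any distortion should run toward too few hosts. Expect permissive species to become infected, while marginal ones may appear resistant.

Storage at −80°C can leave these spores unable to infect O. tipulae, although evidence is limited to that pairing. Infection of C. elegans cannot exclude such a loss. Keep the positives, but before calling any species uninfected, retest it with never-frozen spores plated on the day of purification, scoring at 72 and 120 hours. Describe species infected only in that retest as weakly susceptible.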